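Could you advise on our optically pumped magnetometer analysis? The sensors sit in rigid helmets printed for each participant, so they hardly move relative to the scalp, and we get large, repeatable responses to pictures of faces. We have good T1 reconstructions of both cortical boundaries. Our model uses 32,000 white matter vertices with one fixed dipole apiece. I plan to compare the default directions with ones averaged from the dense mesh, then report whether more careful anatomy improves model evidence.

You could wrongly conclude that anatomy makes no difference. Averaged or dense white normals move only about 10°, beneath MEG's approximate 15° resolution. Include white-to-pial link vectors, whose roughly 25° departure is likelier to pay off.

First, keep identical vertex indices in both reduced surfaces. Next, orient each source along its pial position minus its white position, normalized. Finally, regenerate the lead fields and look for a free energy advantage above 3 over your default. The 15° figure is unconfirmed for on-scalp sensors, so check it by simulating rotated sources with your array.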